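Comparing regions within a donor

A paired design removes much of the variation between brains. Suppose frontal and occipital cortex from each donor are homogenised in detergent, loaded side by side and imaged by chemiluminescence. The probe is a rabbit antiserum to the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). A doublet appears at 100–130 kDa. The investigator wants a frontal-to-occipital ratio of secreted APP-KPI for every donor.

Establish which band to measure before calculating any ratio. Run pooled extract in replicate lanes of a 7.5% gel, cut the membrane into strips with a ladder on each, and probe separately for KPI, sAPPα and sAPPβ. Find the KPI band that lines up with the upper cleavage-specific signals. Ignore the lower sAPPα band, which comes from KPI-free APP695.

Enclose only the upper KPI band in a box of constant size, ending at the trough between the bands. Subtract background, correct for loading and divide frontal by occipital.

Summing the doublet is unsafe because cortex can give a KPI band near 100 kDa that neither cleavage-specific antibody recognises. It might be immature APP or APLP2. Pairing will not cancel it if its share differs between regions. The evidence for this band is limited to one antiserum and a few extracts, so record it separately in both regions.

The resulting ratio describes pooled APP-KPI, since full-length APP in detergent homogenates migrates with the secreted forms. For secretion, calculate ratios from the upper sAPPα and sAPPβ bands.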